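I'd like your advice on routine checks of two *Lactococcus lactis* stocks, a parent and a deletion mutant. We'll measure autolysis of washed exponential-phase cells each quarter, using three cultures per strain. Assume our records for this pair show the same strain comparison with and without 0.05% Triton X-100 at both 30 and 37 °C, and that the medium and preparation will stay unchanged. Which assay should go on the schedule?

Most people would reach for Triton at 30 °C, and here that is right. Detergent can mislead when it conceals a gap that appears in plain buffer at 37 °C, but your records already show that the comparison holds across those conditions for this pair.

Resuspend the washed cells to OD600 0.7 in phosphate buffer with 0.05% Triton and read every 15 minutes. Calculate 100 × (1 − ODt/OD0) from blank-corrected values, and compare strains against the variation among cultures. Put that single assay on the schedule.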